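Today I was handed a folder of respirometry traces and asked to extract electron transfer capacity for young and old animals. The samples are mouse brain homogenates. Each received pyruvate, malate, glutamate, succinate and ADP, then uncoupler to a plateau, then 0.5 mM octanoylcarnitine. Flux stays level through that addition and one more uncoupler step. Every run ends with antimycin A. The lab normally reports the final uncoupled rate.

The late octanoylcarnitine makes me pause, because it can lower uncoupled flux in permeabilized human PBMCs and platelets. With those cells, I would take capacity without it and assess fat oxidation separately under ADP stimulation.

These samples are mouse brain, though, where that inhibition has not been reported, and my traces show no downward step at the injection. Nothing has pulled the final plateau down. I will follow the lab's practice: average that plateau, subtract the antimycin-resistant flux, normalize to tissue mass and compare the ages.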